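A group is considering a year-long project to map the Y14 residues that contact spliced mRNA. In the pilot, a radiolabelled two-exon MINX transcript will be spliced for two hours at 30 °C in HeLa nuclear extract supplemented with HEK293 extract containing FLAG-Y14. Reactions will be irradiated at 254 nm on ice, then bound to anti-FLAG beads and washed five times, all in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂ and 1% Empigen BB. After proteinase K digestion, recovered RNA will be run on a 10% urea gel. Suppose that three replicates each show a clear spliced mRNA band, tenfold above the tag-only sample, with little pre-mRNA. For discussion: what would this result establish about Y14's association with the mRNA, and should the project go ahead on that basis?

We are tempted to reason that ultraviolet light links only molecules in contact, detergent removes everything else, and so the recovered RNA must have touched Y14. Let us see whether the band requires that explanation.

Nonspecific sticking to beads is unlikely to explain a reproducible tenfold enrichment over the tag alone. Spliced RNA could dominate simply because little precursor remains after two hours, so a preference for it needs comparison with the input. Still, that preference would fit Y14's place in the exon junction complex, and neither point undermines the association.

The harder question is what survives the washes. Crosslinking at 254 nm typically captures around a percent of bound RNA, sometimes a few percent. If we assume 1%, then survival of just 1% of uncrosslinked complexes would give an equally strong band. Can we rule that out? Empigen BB is a zwitterionic detergent mild enough to leave the antibody working, 200 mM salt is modest, and magnesium supports the nucleotide-bound clamp that holds this very stable complex on RNA. Five washes remove free RNA efficiently, but do little to a complex that stays assembled. Survival could easily exceed 1%, and the tag-only sample cannot reveal it.

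We also have a specific alternative to direct contact. In the assembled core, eIF4A3 grips the RNA, while the usual RNA-binding face of Y14 is occupied by Magoh. Pulling on Y14 could therefore recover mRNA held entirely by its partner. Even dependence on irradiation would not settle this, because RNA crosslinked to eIF4A3 could come down too. Proteinase K then destroys the evidence of which protein carried it.

The result would establish that Y14 is in a complex with spliced mRNA, but not that it touches the RNA. I am highly confident of that limit, and think direct contact is the less likely explanation. We should not start the year of mapping on this basis. We should first repeat the pilot with and without irradiation, denaturing in hot SDS before dilution and capture, then digesting with RNase and running a protein gel. Only ultraviolet-dependent label on FLAG-Y14 itself would justify going ahead.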